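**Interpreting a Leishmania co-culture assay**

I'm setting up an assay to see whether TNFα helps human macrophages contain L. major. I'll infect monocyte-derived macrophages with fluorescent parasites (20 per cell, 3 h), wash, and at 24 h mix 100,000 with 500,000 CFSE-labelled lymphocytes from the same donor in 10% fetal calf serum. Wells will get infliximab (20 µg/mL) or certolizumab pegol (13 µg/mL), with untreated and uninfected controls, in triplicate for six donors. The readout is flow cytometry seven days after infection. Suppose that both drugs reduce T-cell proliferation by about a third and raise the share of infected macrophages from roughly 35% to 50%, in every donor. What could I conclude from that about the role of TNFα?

Your choice of drugs matters a good deal here. Infliximab is a whole IgG1, so its Fc could engage macrophage Fcγ receptors and change activation independently of TNFα neutralisation, especially with little competing IgG in fetal calf serum. With infliximab alone, that would be a fair concern. Certolizumab pegol has no Fc, however, and gives the same changes in every donor. An Fc explanation would need certolizumab to reproduce both effects, at the same size, through a separate mechanism such as its PEG. Their shared target is a much likelier explanation. The doses are also comparable, at roughly 135 to 145 nM, and should greatly exceed the TNFα these cultures produce.

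The other consideration is that the share of infected macrophages depends on which cells survive and are recovered. To move from 35% to 50% purely through loss of uninfected cells, you would have to lose nearly half of them while keeping all the infected ones. There is little reason to expect such selective loss, and macrophage counts from the same samples would reveal it. Differences in initial uptake are not a concern, because the drugs go in after infection and washing.

You could conclude that endogenous TNFα activity supports T-cell proliferation and helps limit L. major infection of human macrophages in this co-culture. Blocking it reduces proliferation by about a third and raises the infected share by about 15 percentage points, and the effect does not require an Fc region. The result would not tell you whether TNFα acts directly on macrophages, through T cells, or both, so you should not yet say that the lower proliferation causes the higher infection. Treating infected macrophages without lymphocytes would address that next question.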